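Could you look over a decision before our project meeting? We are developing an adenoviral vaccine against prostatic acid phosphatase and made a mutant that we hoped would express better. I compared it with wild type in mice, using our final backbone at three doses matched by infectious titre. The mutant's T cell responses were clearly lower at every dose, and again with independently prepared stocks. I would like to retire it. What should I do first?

You can retire it after the usual checks. I would ask for low-dose mRNA or adjuvanted protein if the constructs had tied, because powerful adenoviral delivery can flatten differences, possibly by giving every transduced cell a surplus of antigen. Your curves separate reproducibly, so the vector is plainly letting a difference through. The mutant also loses in the very backbone you intend to use, and a win elsewhere would not repair that.

First, confirm the insert and promoter from your sequencing records. Next, make sure both groups were restimulated with the same wild-type peptide pool and that the assay controls passed.

Then fit log10 response against construct, dose and experimental run. Convert the construct effect and its 95% confidence limits into a mutant-to-wild-type ratio, reporting doses separately if the gap varies between them. An interval entirely below one supports your reading.

Present that ratio at the meeting, note that it describes this vector in mice, and archive the plasmid. Carry wild type forward without adding a second platform.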